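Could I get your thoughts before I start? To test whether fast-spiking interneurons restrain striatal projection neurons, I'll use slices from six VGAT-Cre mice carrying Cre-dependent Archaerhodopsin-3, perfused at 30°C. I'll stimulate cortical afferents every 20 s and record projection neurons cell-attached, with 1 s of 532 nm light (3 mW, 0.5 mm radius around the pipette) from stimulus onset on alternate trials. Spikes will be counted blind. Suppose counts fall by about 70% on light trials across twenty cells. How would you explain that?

Let's follow the pump from its source. Cre is made wherever the vesicular GABA transporter is expressed, which includes fast-spiking interneurons, other GABAergic interneurons and the projection neurons themselves. Those make up roughly 95% of striatal neurons, so we should expect Archaerhodopsin in the very cell we are recording.

Next we follow the light. We deliver about 4 mW/mm², enough to drive the pump. Some becomes heat, but warming in a perfused slice should be a few tenths of a degree at most, an unlikely source of a 70% fall.

Now the cortical input arrives. Silencing interneurons removes some feedforward inhibition, which should add spikes. Within milliseconds, however, the projection neuron's own pumps produce outward current that opposes the rising synaptic potential. Responses that now miss threshold vanish from our count, and cell-attached recording hides the hyperpolarisation responsible.

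So we would explain the fall as direct optogenetic inhibition of the projection neurons, which leaves the question of interneuron restraint unanswered. We can confirm it by recording whole-cell with glutamate and GABA receptors blocked, where light should still evoke an immediate outward current. To test the original idea, we should switch to PV-Cre and include opsin-negative slices as a light control.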